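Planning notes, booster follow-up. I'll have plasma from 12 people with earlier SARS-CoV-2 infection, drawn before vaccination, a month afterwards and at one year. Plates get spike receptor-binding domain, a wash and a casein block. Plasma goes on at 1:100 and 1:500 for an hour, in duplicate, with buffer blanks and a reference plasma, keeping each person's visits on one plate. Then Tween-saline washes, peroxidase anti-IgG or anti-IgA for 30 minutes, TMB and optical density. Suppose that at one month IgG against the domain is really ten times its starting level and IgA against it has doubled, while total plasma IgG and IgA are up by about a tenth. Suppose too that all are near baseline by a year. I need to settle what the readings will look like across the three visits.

It helps to picture an antibody arriving in your well. It has an hour to diffuse to the coated surface, then must hold on through the washes and the conjugate incubation. An affinity-matured antibody against the domain generally will, whereas an unrelated one meets casein and is washed away. You might wonder whether the rise in total immunoglobulin could mimic a response, but a tenth more antibody adds only about a tenth to the nonspecific background. That cannot account for a doubling, let alone a tenfold rise.

A specific IgA molecule also has to find a free epitope, and at one month it has ten times as many IgG competitors. To cancel its doubling, they would need to halve the available sites. As a rough estimate, 10 to 100 µg/mL of specific IgG gives 0.07 to 0.7 pmol in 100 µL at 1:100, against perhaps a picomole or a few of accessible antigen, and only part of that IgG reaches the surface within the hour. Competition could therefore trim the IgA signal in your strongest responders at 1:100, but it should be small at 1:500.

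Once bound, each antibody is reported through peroxidase and TMB, and that readout can reach its ceiling well before the antigen fills. Your one-month IgG wells may do so, which would flatten the peak but would not hide it unless baseline wells were already near the ceiling too.

You should see both isotypes rise at one month and return close to their starting readings at a year, with a large IgG peak and a smaller IgA one. Baseline should already be above the blanks in most people because of their earlier infection. Expect IgG optical density to rise less than tenfold and IgA up to about twofold, with 1:500 usually showing the changes more faithfully. If you want fold changes, read them against a dilution series of your reference plasma and dilute any saturated samples further.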